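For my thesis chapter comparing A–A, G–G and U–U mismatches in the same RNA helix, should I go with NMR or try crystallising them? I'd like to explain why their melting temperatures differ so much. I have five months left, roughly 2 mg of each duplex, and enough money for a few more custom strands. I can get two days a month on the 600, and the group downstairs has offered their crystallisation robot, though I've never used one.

I'd go with NMR, supported by UV melting. Your question concerns pairing and local stability in solution, and getting three crystal structures in five months as a beginner is a gamble.

Start with melts in identical buffer at five or six concentrations, roughly 2 to 50 µM, using shorter cells at the high end. These give enthalpies and free energies, and a concentration-independent melting temperature warns of a hairpin. Spend your strand money on a Watson–Crick control first.

For a 12-mer duplex, 2 mg is about 250 nmol, enough for roughly 0.7 mM in a 300 µL Shigemi tube with some left for melts. Try 10 mM phosphate, 100 mM NaCl and 0.1 mM EDTA at pH 6, with 10% D2O.

Use the first month's slot for imino temperature series from 5 °C, the second for cold water NOESYs at 150 to 200 ms, and the third for D2O NOESY and TOCSY. That leaves one for repeats and a month for writing. A–A has no iminos, so rely on its H2 contacts and neighbouring pairs. Aim to compare pairing, stacking and disruption of the neighbours, since full structures would take too long.

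For G–G, start from a Hoogsteen pair swapping between syn–anti and anti–syn. Broadening can hide the strong syn H1′–H8 NOE, and only one imino is bonded even if two show. To test this, order a strand with N1-methylguanosine at the mismatch to trap one orientation. Its C8 should lie roughly 4 ppm downfield of anti values in a carbon HSQC, with one imino lost and the rest barely moved.

Crystallography is better if atomic geometry becomes essential. Once the NMR is secure, try a screen or two with recovered material, provided the group downstairs can help solve any hits.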